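Do matching conditions guarantee matching behaviour? Yeast grown on ethanol drives its ADH2 promoter strongly. Yeast that turns to ethanol after exhausting the glucose in minimal medium drives it weakly, possibly because protein synthesis is by then limited.

Similarly, C57BL/6J mice that watch others learn to fear a tone pick up that fear more readily themselves, but less so if caged alone from the day before watching. The reason is unknown. In each case, the route to the test affects its outcome.

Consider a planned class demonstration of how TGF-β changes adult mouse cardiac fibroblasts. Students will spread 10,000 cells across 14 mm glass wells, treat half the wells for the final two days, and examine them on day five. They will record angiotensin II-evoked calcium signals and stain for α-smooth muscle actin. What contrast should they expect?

The design assumes that untreated means unchanged, but controls have a history too. Their counterpart of the earlier diet or cage is growth at about 65 cells/mm². Such sparse cultures become myofibroblast-like within about five days, by an unknown route, gaining the actin marker while calcium release weakens and entry becomes unmeasurable. Since TGF-β pushes the same way, students should expect little contrast, and might judge it inactive.

Both groups should start above roughly 300 cells/mm². Seed 10,000 pre-plated cells as a 10 µL drop on dry glass, allow one to two hours for humidified attachment, and then fill the well. Within these patches, controls should stay largely unstained and retain both calcium responses, while TGF-β should raise staining and weaken the signals.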